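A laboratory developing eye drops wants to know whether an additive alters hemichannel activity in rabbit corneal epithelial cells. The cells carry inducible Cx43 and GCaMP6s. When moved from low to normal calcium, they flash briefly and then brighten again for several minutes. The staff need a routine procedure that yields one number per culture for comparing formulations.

The second brightening is the feature to protect. Because it lasts so long, it dominates the area under the trace, and it may represent amplification by intracellular stores. Lowering the starting calcium further would seem to help by opening more channels. In keratinocytes, however, a wave present after 60 µM preincubation can disappear after 20 µM, taking much of the sensitivity with it. The evidence is limited and the mechanism unproven, so corneal cells need their own calibration.

1. Induce expression for about 24 hours. Uncontrolled expression of leaky channels kills cells.
2. Equilibrate confluent cultures for 15 minutes at room temperature. Initially, use 60 µM Ca2+ and several levels on either side, each with and without 100 µM flufenamic acid. Include uninduced cells and, if available, a selective blocker.
3. Image at one frame per second. Collect 20 seconds of baseline, bring Ca2+ to 2 mM, and continue for ten minutes.
4. Add about 0.4 µM ionomycin. Its peak should clearly top both earlier peaks, showing that the indicator was not saturated. Do not reuse the culture.
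5. Subtract baseline fluorescence to obtain ΔF = F − F0, and average across cells. Divide by the peak ionomycin ΔF, then integrate from calcium addition until just before ionomycin.
6. Select the starting concentration that preserves both phases and best separates blocked from unblocked cultures. Test every formulation at that concentration.

If a later control shows only the flash, examine the solutions before declaring the channels inactive. The starting calcium may be too low, or the final level may be insufficient, since the keratinocyte wave needs more than roughly 0.5 mM. If an additive pushes traces below baseline, the area no longer represents calcium load, and dye uptake should be used as a cross-check. Report all areas as indices that may vary nonlinearly with channel activity.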